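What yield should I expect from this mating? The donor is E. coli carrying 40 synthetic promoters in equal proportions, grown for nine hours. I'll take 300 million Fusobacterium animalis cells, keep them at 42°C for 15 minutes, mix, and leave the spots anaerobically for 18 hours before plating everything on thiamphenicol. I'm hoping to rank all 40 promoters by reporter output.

Any forecast turns on whether your pretreatment earns credit in this particular organism. Heat has a good reputation from other bacteria, but responses to stress vary, and where a treatment has no demonstrated benefit you should calculate from the untreated rate.

That is the position here. Fifteen minutes at 42°C makes no significant difference in the F. animalis strain for which there is evidence, although other heat regimens might. At 10^-8 to 10^-7 per recipient, expect about 3 to 30 independent transconjugants. With duplicates, even the upper figure represents only about half of your promoters. The rest would be missing by chance, and could easily be misread as constructs that the cells cannot tolerate.

Change both the treatment and the scale. Incubate the recipient in 12% (vol/vol) ethanol for 15 minutes and wash it before the donor goes in. For reasons not yet understood, this yields about four times as many transconjugants per recipient in that strain. Verify it in yours on split cultures, alongside heat and no treatment, with viable counts before and after.

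Even that gain would bring you to only 12 to 120, while a 95% chance of recovering all 40 needs about 270. Plan on roughly 0.7 to 7 billion recipients if ethanol works with good survival, or 2.7 to 27 billion if it doesn't, and genotype the colonies before ranking anything.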